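What does an inhibitor actually measure? Aminooxyacetate is meant to block an enzyme that makes hydrogen sulfide, yet it can make bacteria release more of the gas. It probably also disables related enzymes that consume sulfide, while other producers carry on working.

Gadolinium is used to measure a sodium leak into neurons. When external calcium and magnesium fall, it appears to block an outward current too, so the leak looks too small near resting voltage. In both cases, a second affected process seems to enter the result under the first one's name.

Exercise.

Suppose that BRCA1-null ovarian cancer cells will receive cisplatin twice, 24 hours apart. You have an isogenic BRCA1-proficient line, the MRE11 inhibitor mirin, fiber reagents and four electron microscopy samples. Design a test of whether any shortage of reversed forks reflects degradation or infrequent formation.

Solution. Subtracting untreated from inhibited counts would again pool everything that one drug changes. Degradation corresponds to sulfide production or the sodium leak. The second process is repriming, which competes with reversal, leaves gaps and is favored by earlier damage. The analogies cannot supply the direction: it is a particular fact that mirin suppresses detectable gaps, and a hypothesis that it redirects those forks to reverse. If so, both formation and degradation would be overestimated.

Mirin can thus restore reversed forks under either explanation. Spend the four samples on single and double dosing in both lines, all without mirin, and score internal gaps as well. Assess degradation on matching fibers, labeled for 20 minutes with IdU and 60 with CldU plus cisplatin. A single dose should shorten IdU tracts in null cells by roughly 30%. If double dosing leaves them intact, adds gaps and lowers reversal even in proficient cells, favor infrequent formation.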